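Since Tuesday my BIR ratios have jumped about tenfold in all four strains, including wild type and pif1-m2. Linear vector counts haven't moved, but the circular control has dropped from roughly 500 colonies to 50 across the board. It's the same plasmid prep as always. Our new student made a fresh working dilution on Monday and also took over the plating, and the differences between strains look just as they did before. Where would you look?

I would look first at Monday's working dilution, which is probably ten times too weak. The control fell by the same factor in every strain while the linear counts held, so competence, plates and BIR itself are unlikely to have changed. Go through the calculation and pipette settings with the student, looking for 1:100 in place of 1:10 or a misread stock concentration.

The next candidate is the plating, particularly if you normally dilute the control cells or spread only part of them while plating all of the linear transformation. An extra dilution step, or 20 µl spread instead of 200 µl, would give exactly this result. Cells settling before an aliquot is taken could contribute, although that usually gives more scatter. Less likely, the DNA was diluted correctly but has degraded or stuck to the tube.

One wild-type experiment will separate these. Make your own dilution from the stock, transform the same batch of cells with equal volumes of yours and Monday's, and have each of you plate from both transformations, working independently from the final cell suspension. If the low count follows the DNA, replace the dilution, and if it follows the person, compare your plating steps. Should everything come out low, run the stock on a gel and make a new prep if it looks degraded. A Qubit reading of Monday's tube could give you the answer today, whereas a NanoDrop is unreliable at a few ng/µl.

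The comparisons among strains since Tuesday should still hold, so you can express them relative to wild type from the same day. They will be noisier, since 50 colonies carry about 14% counting error. I would correct the absolute ratios only if you can establish the actual dilution or plating factor, and otherwise repeat any you need to publish.

For future runs, freeze single-use aliquots of a measured dilution in TE in low-binding tubes, and put the plating volumes in the written protocol.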